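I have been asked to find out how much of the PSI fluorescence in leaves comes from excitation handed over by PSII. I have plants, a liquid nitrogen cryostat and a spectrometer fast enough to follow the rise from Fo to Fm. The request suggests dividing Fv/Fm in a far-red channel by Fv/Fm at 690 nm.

That quotient only works if my far-red channel sees PSI alone. Any light emitted directly by PSII will count as spillover. My instinct is to go far out into the red, but PSII's smooth tail persists after the PSI band fades, so I would be walking back into contamination.

I need the spectrum of R = Fv/Fm before I choose anything. I'll give replicate leaves thirty minutes of weak far-red light, freeze them, and collect R and Fm at 690 nm and every 10 nm from 730 to 780 nm. Wherever R bottoms out, probably around 750 nm, becomes my channel.

Some PSII light will remain even there. To estimate its share, γ, I'll fit R(λ) = γ·R690 + (1 − γ)·RI with γ = (a + bλ)/Fm(λ), leaving a, b and the pure PSI ratio RI free. I want the trough reproduced and RI below every measured R.

My answer is then S = (R/R690 − γ)/(1 − γ). Since I am inferring γ, I should also try a gently curved tail and show S for γ from 0 to 0.20.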